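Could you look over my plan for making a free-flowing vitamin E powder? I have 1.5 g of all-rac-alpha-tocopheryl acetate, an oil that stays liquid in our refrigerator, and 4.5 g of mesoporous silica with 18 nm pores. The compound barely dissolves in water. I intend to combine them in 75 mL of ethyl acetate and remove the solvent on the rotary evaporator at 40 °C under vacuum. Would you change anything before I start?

Your conditions are suitable, so go ahead. Evaporation temperature becomes a concern with a crystalline drug such as fenofibrate. There, cool evaporation can leave crystals and slow release, probably because the solution saturates before the silica has adsorbed the drug. The remedy is to boil the solvent off at atmospheric pressure and save the vacuum for final drying. Your compound, however, is liquid even in the refrigerator. It will not crystallize in a 40 °C flask, so that reason for extra heat does not apply.

Dissolve the oil completely, add the silica and rotate at about 50 rpm in the 40 °C bath. Lower the pressure gradually, with a bump trap fitted, so that the slurry stays in the flask. Once the visible solvent has gone, dry below 10 mbar for 30 minutes and measure residual ethyl acetate.

Then confirm that the powder flows, assay several portions for uniform content and run your normal release test. If it is still greasy once the solvent is gone, use more silica.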